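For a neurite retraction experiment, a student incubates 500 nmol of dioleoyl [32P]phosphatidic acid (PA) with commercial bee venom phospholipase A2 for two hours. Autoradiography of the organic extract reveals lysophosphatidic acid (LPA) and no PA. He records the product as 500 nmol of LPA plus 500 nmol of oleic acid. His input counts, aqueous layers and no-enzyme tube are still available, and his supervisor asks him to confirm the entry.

A lipid that loses its labelled phosphate vanishes from an autoradiograph even though it remains in the extract.

**Question 1. Why might his entry be wrong?**

The enzyme preparation may dephosphorylate some new LPA to monoolein. He would still see one spot, yet have less LPA and a third lipid. A contaminating phosphatase is the likely cause, but the evidence is qualitative, so he must examine his own digest.

**Question 2. How can he calculate the composition?**

He should clear LPA from the aqueous layers with butanol and count the phosphate left behind. The digest's excess over the control, divided by input counts, gives f. Assuming all PA passed through LPA, he made 500(1 − f) nmol of LPA, 500f nmol of monoolein and 500 nmol of oleic acid, before extraction losses.

**Question 3. When is "LPA plus oleic acid" justified?**

Both phosphate release and monoolein must prove negligible. He can detect monoolein with primuline after TLC alongside standards in hexane/diethyl ether/acetic acid (60:40:1). If it is present, he should purify and requantify the LPA before treating neurons.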